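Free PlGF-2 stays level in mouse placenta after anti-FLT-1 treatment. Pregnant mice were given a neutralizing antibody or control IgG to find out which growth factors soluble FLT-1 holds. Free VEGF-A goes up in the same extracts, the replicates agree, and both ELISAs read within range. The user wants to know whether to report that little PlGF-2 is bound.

Most people would repeat the experiment with more mice, but replication cannot reveal ligand that stays bound. An antibody can free VEGF-A and leave PlGF-2 attached despite their overlapping sites. How far this happens in tissue is unknown, so check your reagent. Load FLT-1-coated wells with each ligand separately, then add antibody or isotype for six hours, keeping ligand constant. Wash, detect what remains, subtract background, and calculate release as 1 − (antibody signal / isotype signal). If PlGF-2 stays put, call the placental result inconclusive and measure its complexes directly.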